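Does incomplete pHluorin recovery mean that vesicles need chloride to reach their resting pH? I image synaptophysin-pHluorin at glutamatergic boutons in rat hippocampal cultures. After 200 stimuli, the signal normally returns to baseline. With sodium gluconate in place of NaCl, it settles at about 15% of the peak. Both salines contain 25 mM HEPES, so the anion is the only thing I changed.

Once chloride is replaced, a recycled glutamatergic vesicle's final pH becomes sensitive to the buffer it trapped, probably because the pump stalls after delivering limited protons. Normal saline hides this sensitivity, so matching HEPES is an insufficient control.

Compare chloride, gluconate and non-buffering methanesulfonate, each with 5 and 25 mM HEPES. If less HEPES or methanesulfonate removes your plateau, attribute it to buffering. The chloride effect you should expect to survive is slower acidification, which a rapid acid quench after stimulation separates from endocytosis. Evidence is limited, so check both outcomes yourself.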